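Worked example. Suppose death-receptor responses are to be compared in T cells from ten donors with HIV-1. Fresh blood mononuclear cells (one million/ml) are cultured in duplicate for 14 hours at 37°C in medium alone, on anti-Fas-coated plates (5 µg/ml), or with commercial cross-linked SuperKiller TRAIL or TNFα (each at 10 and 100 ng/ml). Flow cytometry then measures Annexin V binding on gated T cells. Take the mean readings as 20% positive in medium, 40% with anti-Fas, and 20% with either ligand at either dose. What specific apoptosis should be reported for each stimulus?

Anti-Fas appears to induce apoptosis, while the two ligands add nothing to spontaneous death. Specific apoptosis expresses the increase as a share of the cells that would otherwise have remained Annexin V negative:

Specific apoptosis = 100 × (treated − medium) / (100 − medium).

For anti-Fas, this is 100 × (40 − 20) / 80 = 25%. For either ligand, it is 100 × (20 − 20) / 80 = 0%.

Could the zeros simply reflect inactive ligands? The anti-Fas response shows that the cells can die and the assay detects it, although it does not test the other reagents. However, two separate commercial preparations would have to fail for that to explain both zeros, and nothing here suggests they did. The TRAIL is already cross-linked for potency, and both reach 100 ng/ml, ample for sensitive cells. Fresh T cells also commonly resist TRAIL, and TNFα tends to trigger NF-κB survival signalling, so these readings are unsurprising.

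Report 25% specific apoptosis for anti-Fas, and 0% for TRAIL and TNFα at both 10 and 100 ng/ml under these 14-hour conditions.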